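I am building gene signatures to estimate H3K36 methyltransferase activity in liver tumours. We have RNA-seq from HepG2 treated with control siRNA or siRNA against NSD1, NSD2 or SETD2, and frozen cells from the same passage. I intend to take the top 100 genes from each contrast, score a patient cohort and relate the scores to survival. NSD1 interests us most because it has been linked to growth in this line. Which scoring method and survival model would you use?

Start by reading the NSD1 level in your control libraries, because it decides whether you have an NSD1 signature at all. This mRNA is nearly missing from HepG2, at around 1% of TBP or lower. If your cells are typical, that contrast probably contains only off-target responses and noise. It will still supply a top 100, and if those genes reflect stress or proliferation, they may even predict survival for reasons unrelated to NSD1.

1. In each control, express NSD1, NSD2, SETD2 and TBP as parts per million: the gene's value over the protein-coding sum, times one million. Flag targets below roughly 1, whatever their percentile. Repeat this in an independent HepG2 dataset.

2. Thaw the matching cells and compare them with a known expressing line by RT-qPCR and immunoblot. Judge the raw Ct values against a control made without reverse transcriptase. A correctly sized NSD1 band that is lost on knockdown would justify keeping the contrast. The growth literature alone would not, as nobody has resolved whether it reflects different stocks, residual protein or artefact.

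3. If NSD1 is undetectable, withdraw its signature. Derive a replacement in a line where you have confirmed expression before committing libraries. Another liver cancer line may serve, since the deficiency need not be shared.

4. For the remaining enzymes, verify a fall from a solid baseline and check the corresponding histone mark relative to total H3. Validate the leading genes with separate siRNAs or rescue.

5. Test the NSD2 signature in cells that also have NSD1. HepG2 may lean unusually heavily on NSD2 for H3K36me2, so its targets might not carry over to tumours with both enzymes.

6. Score patients using only the signatures that survive. The mean z-score of genes that fell on knockdown, minus that of genes that rose, is a reasonable start. Enter it as a continuous term in a Cox model with stage and age.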